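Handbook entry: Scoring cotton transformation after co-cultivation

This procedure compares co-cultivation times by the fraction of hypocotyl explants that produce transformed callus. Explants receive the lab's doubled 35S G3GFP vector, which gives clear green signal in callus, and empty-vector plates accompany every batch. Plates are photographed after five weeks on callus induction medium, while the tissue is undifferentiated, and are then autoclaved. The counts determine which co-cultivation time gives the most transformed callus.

Reporter choice needs extra validation when cotton is taken through somatic embryogenesis. G3GFP pales at that point, although sfGFP and Clover stay bright under the same doubled 35S promoter, so faint embryos should cast suspicion on the variant. These plates are scored and destroyed as callus, where G3GFP is strong. Use the existing vector and count as usual.

1. Set the exposure on a known positive callus and keep it for the whole batch, so that treatments are comparable.
2. Photograph the empty-vector plates and place the cutoff above their signal, because wounded or browning tissue can fluoresce on its own.
3. Score an explant as positive if it bears growing callus above the cutoff. Count it once, since neighboring spots may not be independent events.
4. Divide positive explants by total explants on each plate, which allows for unequal loading.
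5. Compare treatments across replicate batches, because seedling quality varies. No second reporter or regeneration run is needed for this decision.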